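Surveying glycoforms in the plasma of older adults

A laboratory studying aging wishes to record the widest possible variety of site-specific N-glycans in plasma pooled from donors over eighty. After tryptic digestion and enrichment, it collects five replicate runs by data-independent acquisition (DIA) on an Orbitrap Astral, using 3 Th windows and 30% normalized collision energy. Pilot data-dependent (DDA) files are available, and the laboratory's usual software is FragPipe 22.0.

At a width of 3 Th, only a few percent of glycopeptide spectra are mixed. Most can therefore be searched individually, provided that the engine recovers precursor mass and charge from MS1. Byonic does this and is the preferred route for depth. Set two precursors per scan, a 10 ppm precursor tolerance and a 20 ppm fragment tolerance. Accept matches that pass a 1% false discovery rate within runs and repeat between them.

A conventional library typically delivers about half as many matches. In FragPipe 22.0, the default glyco-N-DIA workflow omits identified glycans that have no UniMod identifier. Because the omission occurs at export, neither further acquisition nor a broader glycan list cures it. Its extent is measured by dividing the unique peptide-glycan pairs in the library by those accepted in the DDA search. DIA-Umpire preprocessing reaches about a quarter of the direct yield, while submitting DIA to MSFragger as DDA is nearly fruitless.

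These proportions have a narrow evidential base and should be checked on local files. More matches also do not guarantee correct glycans, so important assignments require inspection of Y ions and monoisotopic peaks.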